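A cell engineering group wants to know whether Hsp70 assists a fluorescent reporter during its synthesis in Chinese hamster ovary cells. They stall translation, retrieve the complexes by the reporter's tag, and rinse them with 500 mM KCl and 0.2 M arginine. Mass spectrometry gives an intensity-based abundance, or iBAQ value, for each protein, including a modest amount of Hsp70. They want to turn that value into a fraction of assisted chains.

An iBAQ value is roughly proportional to molar amount, and each particle contains one large subunit. Copies per particle are therefore given by:

occupancy = protein iBAQ / mean iBAQ of large-subunit proteins.

Digestion erases where each protein was bound. At chain length L, the Hsp70 occupancy is thus a sum:

H(L) = C(L) + B,

where C is bound to the chain and B to shared parts, such as the ribosome or tag. Treating H as a minimum for chain binding assumes that B is negligible. Yet a stringent rinse can remove the 40S and uncover flexible ribosomal segments that resemble substrates. It may raise B while lowering C, until B accounts for everything. Separating the terms takes five steps.

1. Establish whether the interface is exposed. Confirm reporter occupancy near one, then look for low small-subunit occupancy and for eIF6, which binds free 60S.
2. Vary L across unfolded and folded states, keeping purification identical. C should generally change, whereas B should stay steady. Plot eIF6 alongside for comparison.
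3. Recover the missing location, which is the decisive information. Exchange into HEPES with magnesium, 100 mM KCl and no arginine. React with 1 mM DSBU for one hour at 25 °C, and search the crosslink spectra against the reporter, all ribosomal proteins and co-purifying factors.
4. Read both ends of each link. Hsp70's substrate-binding domain or lid joined to an interface protein such as eL24, far from the tunnel exit, points to B. Links to the reporter point to C.
5. Confirm that the reporter links elsewhere, for instance to uL29. Otherwise its lack of Hsp70 links says little.

Variable H with reporter contacts supports real binding. Constant H with only ribosomal contacts indicates probable background, although missing links cannot prove that C is zero. The exposure mechanism is inferred from limited human evidence and may not hold for intact 80S particles. Assistance in living cells needs testing by gentler isolation or in-cell measurements.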